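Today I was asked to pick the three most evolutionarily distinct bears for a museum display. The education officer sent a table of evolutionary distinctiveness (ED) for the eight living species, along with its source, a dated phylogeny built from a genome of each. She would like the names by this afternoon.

Could any score be a stand-in? That would worry me if some bears had been absent from the tree, since values borrowed from relatives can land high or low depending on the rule. Evidence on those errors is mixed, and anyone using such values should check them by recalculating on complete trees. But each of the eight bears contributed a genome, so every score comes from its own branches. I can compare them directly. I will sort the column and send her the top three, with the source.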